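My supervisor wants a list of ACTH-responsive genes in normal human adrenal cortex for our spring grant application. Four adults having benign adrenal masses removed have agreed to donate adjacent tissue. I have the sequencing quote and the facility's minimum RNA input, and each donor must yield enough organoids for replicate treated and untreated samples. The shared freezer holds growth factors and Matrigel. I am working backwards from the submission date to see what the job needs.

I should grow these cells in matrix-free suspension and collect RNA by passage three, since expansion falls afterwards. Domes could leave me little to sequence, because the cells grow adherently there and most never make it through passaging. Gel probably stops them assembling themselves.

I'll seed low-adhesion 24-well plates at roughly 30,000 cells per well and renew the organoid medium every third day, saving the aggregates. The evidence is slim, so I'll track each donor's recovered-to-seeded cell ratio. If I need more RNA, I'll start more wells.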